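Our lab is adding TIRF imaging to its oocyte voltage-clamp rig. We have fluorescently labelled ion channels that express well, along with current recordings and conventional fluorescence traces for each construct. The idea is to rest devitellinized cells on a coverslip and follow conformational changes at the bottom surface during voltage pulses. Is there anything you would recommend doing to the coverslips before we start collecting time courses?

The usual first move is to block the glass with albumin so that the cell sticks less. However, a few nanometres of protein barely open the path that current must take beneath the oocyte. The imaged membrane can still charge slowly and miss the target voltage during short pulses, while the amplifier reports nothing wrong.

Charging time falls in inverse proportion to gap height, so support the membrane on a hydrated, conducting polymer, within TIRF's reach of about 100 nm. Use polyethylenimine of molecular weight around 750,000, and do not let its resemblance to cationic adhesives deter you.

Dissolve it in pH 7.4 saline at 200 mM in monomer units, about 8.6 mg/mL. Leave this on rigorously cleaned glass for half an hour, flush repeatedly with saline and mount the cell without draining.

Alternative coatings remain uncompared and the speed is not guaranteed, so measure underside charging with di-8-ANEPPS on treated and untreated slips. It should outpace your quickest transition severalfold. If it does not, reduce the footprint, and cross-check rapid components by cut-open fluorimetry.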